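A short piece of catheter implanted under a mouse's skin becomes plugged with tissue and immune cells. Bacteria inside can then survive an antibiotic that reduces their numbers on pieces slit lengthwise, probably because little drug enters the intact tube.

Our imaging users face something similar. RNA probes applied to a whole mouse embryo can miss faint facial expression that frozen sections reveal, possibly through poor penetration. Adding probe doesn't recover it, and a bright limb is no reassurance. In each case, a sheltered target yields a convincing negative.

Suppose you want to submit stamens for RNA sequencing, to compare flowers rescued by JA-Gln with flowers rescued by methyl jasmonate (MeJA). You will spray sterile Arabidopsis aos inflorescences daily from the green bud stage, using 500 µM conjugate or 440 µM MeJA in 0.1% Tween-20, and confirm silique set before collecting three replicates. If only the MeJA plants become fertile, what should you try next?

Anthers inside a bud are tucked away like the bacteria in the tube, and the spray probably delivers little conjugate to them while they can respond. You might abandon JA-Gln, or pay to sequence effectively untreated stamens and conclude that it regulates nothing. Unlike an embryo, though, the bud must survive whatever you do to open it.

MeJA's reliable rescue says nothing about conjugate delivery. Free jasmonic acid is a poor spray, and even the established hormone JA-Ile leaves plants essentially sterile. Please don't book whole-flower LC-MS to settle this, because flowers given JA-Gln can hold roughly normal amounts of JA-Ile and still set no seed. Dipping or going up to 1 mM is also unpromising.

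We recommend working out delivery with JA-Ile first, on at least six plants, beside vehicle and separately housed MeJA groups. Placing solution inside buds is sensible, although unvalidated. Once JA-Ile rescues repeatedly, give JA-Gln in exactly that way, retain all three controls, and only then collect your RNA.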